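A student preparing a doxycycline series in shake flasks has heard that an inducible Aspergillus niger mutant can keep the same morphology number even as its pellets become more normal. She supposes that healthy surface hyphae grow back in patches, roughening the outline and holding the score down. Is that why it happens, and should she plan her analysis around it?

1. What holds the score steady? In that mutant, falling solidity offsets improving aspect ratio, and uniform enlargement adds nothing.

2. Does patchy regrowth explain the lower solidity? It probably does. Patches of near-normal hyphae are visible at higher doses, but lobed or fused cores could contribute too.

3. What should she plan around? She should allow for the offset, which is established whatever its cause. She should compare diameter, area, aspect ratio and solidity separately with the parent's at each dose, and examine pellet edges before rejecting any dose for low solidity.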